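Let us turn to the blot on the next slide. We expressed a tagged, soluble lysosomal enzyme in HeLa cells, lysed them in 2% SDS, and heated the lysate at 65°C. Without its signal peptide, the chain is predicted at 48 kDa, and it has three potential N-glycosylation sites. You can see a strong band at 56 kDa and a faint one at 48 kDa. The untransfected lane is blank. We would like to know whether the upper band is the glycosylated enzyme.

How far you can trust a band's position depends on how the protein behaves in SDS. A chain with many transmembrane helices binds SDS atypically and can run below its predicted mass even when glycosylated. Direct SDS extraction and heating, even at 65°C, can also drive most of it into a sharp aggregate band only about a quarter above the monomer. With such a protein, you would compare against a cold, mild-detergent extract, denatured without heat, before labeling anything.

Our enzyme, however, is soluble. It has no membrane-spanning helices to cause either effect, so we can keep our lysate and take the ordinary reading. Each N-glycan adds roughly 2 to 3 kDa, and three would account nicely for the gap.

We test that in the usual way. First, take three portions of about 20 micrograms of protein, adjust them to 0.5% SDS and 40 mM DTT, and heat them at 95°C for ten minutes. Second, cool them and set up one for PNGase F, one for Endo H, and one without enzyme, using the supplier's buffers. Include 1% NP-40 in the PNGase F reaction, because SDS otherwise inhibits that enzyme. Third, incubate all three at 37°C for an hour and blot them side by side.

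If PNGase F moves the upper band down to about 48 kDa while the mock stays put, that band is the N-glycosylated enzyme. If Endo H does the same, its glycans are of the high-mannose or hybrid type. The faint band should stay where it is if it lacks N-glycans, and antibodies against both ends will tell you whether it is full length.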